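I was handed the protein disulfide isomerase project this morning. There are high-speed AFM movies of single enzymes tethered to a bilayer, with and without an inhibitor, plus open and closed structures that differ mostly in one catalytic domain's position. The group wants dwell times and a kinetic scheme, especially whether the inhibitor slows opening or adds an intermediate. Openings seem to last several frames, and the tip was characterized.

Every dwell time depends on my frame labels, and one wrong label can create two false transitions. I could correlate frames with static templates, but a tethered enzyme moves between scan lines. The fit would favor its torn-looking outline over the catalytic domain, even with our known tip and restricted tilt. I might invent an intermediate that way.

First I'll run molecular dynamics from points along the opening path and cluster it, aiming for RMSD under 2 Å within states and over 3 Å between them. From thousands of snapshots I'll render clean images at our pixel size, varying position, plausible orientation, tip radius (1–3 nm) and half-angle (5–30°).

The crucial part is giving each image a distorted twin, with a new Gaussian displacement from the initial pose for every line. My starting standard deviations will be 0.9 nm sideways, 2.5° in tilt and 5° in-plane, limited to 1.2 nm, 5° and 10°, plus 0–0.3 nm white noise. I'll widen the jitter until it comfortably covers our raggedness, since too little is the costly mistake.

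Then I'll train a vision transformer with a state classifier and denoising decoder on min–max-scaled images. The loss is cross-entropy plus 100 × mean squared error against the clean twin. That means at least a million images and a few GPU-days. States it confuses on distorted images from held-out trajectories get merged.

I'll zero the real backgrounds, center, crop and classify. Orientation comes last, from fitting just the assigned state's central structure to the denoised frame.

This approach has little experimental validation, and simulated accuracy probably flatters it. I need to see preserved shapes, attention on the catalytic domain, sensible tilts and populations consistent with independent measurements. High entropy, −Σp ln p, may flag unsampled conformations, though distortion across the domain can still cause confident errors. Mid-frame transitions and deformation by the tip aren't modeled.

Only then will I convert runs of labels into dwell times and compare conditions, inspecting any one-frame intermediate before believing it.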